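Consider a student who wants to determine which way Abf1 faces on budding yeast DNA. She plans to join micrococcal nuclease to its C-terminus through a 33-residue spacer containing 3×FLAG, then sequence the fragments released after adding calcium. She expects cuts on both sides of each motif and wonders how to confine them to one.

The intuitive move is to delete FLAG, leaving eight residues, but such shortening either preserves the cleavage pattern or, with some factors, eliminates cutting. Abf1 cuts both flanks with either spacer, which does not mean that it binds without orientation.

A digest of about 30 seconds serves to locate sites and, wherever cutting is one-sided, to orient the factor. Peaks that arise late with weak motifs require independent confirmation. Moving the nuclease to the other terminus can change the pattern, although it may not help. The student should keep the long spacer and try that move first.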